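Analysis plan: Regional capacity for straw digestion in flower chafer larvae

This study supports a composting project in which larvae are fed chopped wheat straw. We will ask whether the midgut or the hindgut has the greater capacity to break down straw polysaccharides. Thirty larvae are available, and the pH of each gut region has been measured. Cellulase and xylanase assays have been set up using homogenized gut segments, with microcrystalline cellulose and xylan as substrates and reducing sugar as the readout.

The primary outcome will be activity in each region's luminal contents per gram of larva. Whole segments also contain epithelial enzymes, which probably cannot reach straw enclosed by the midgut's peritrophic membrane. Counting them can inflate the midgut enough to reverse the ranking, whatever normalization is used.

**Separation.** We will weigh the larvae and isolate the midgut, anterior hindgut, and posterior hindgut, pooling two animals per replicate if needed. Each segment will be slit in its own dish in about 100 µL of cold buffer at its luminal pH. We will open the peritrophic membrane and rinse without scraping. Fluid and all straw particles will enter one tube, and the wall another, before any sonication.

**Extraction.** Disrupted samples will be spun at 20,000 × g for 10 minutes at 4°C and the supernatants retained. Because particles can carry substantial activity, pellets will be washed with protease inhibitor solution, extracted in mild lysis detergent for 10 minutes on ice, and clarified. Both extracts will be assayed at the regional pH against matching blanks.

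**Comparison.** Each extract's activity will equal (µmol reducing sugar released per minute) × (extract volume / assayed volume) / (total body mass in the replicate). We will sum the two extracts, then the two hindgut compartments, and compare midgut and hindgut luminal totals within replicates. Walls and individual compartments will also be reported, showing whether any hindgut advantage depends on summation.

**Checks.** Intact segments from additional larvae should roughly equal lumen plus wall, and a shortfall in that sum will prompt a search for handling losses. Support for a ranking reversal is limited and may not extend to these larvae, so we will calculate each region's luminal share. Similar shares would justify using whole segments in later work.

**Interpretation.** Conclusions will concern enzyme capacity. The wall enzymes' role remains inferred, and we will measure neither lignin breakdown nor actual digestion, which also depends on retention time.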